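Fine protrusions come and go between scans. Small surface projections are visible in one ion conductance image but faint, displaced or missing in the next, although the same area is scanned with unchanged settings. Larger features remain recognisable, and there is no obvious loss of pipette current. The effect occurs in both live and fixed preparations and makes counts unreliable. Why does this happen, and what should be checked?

Most likely, the protrusions are near your sampling limit, or the pipette is nudging them. Live microvilli do remodel within minutes, but that cannot explain the fixed samples. Slender structures can still bend after fixation, without any lasting change in current.

Scan a 2 to 3 µm area of a fixed cell three times, then change one thing at a time:

- Reduce the pixel size to 20 to 30 nm. A 100 nm projection can fall between coarse pixels, so slight drift changes which ones appear. Disable adaptive resolution, which can skip isolated features.
- Lower the setpoint to about 0.2 to 0.3% if noise allows, and halve the approach speed. Better repeatability suggests that you were bending them.
- Raise the hop 1 to 2 µm above the tallest projections. Smearing along the scan direction suggests sideways contact.
- Try a finer pipette, around 30 to 50 nm inner radius, if they remain faint. Wide tips detect thin structures poorly.

Align the images on larger features before comparing them. If everything shifts together, secure the sample and allow 30 minutes for thermal settling. Isolated single-pixel spikes suggest false triggering from noise.

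If variability persists, fixation with 2.5% glutaraldehyde gives stiffer structures. Very thin projections may also be missed when upright and appear when leaning, because walls parallel to the pipette barely reduce the current. This is uncertain for cell protrusions, so check with a tilted pipette and hopping axis if your rig allows, or compare counts with electron microscopy. Count with a fixed height threshold and use repeat scans to estimate your error, or report roughness where individual projections remain unresolved.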